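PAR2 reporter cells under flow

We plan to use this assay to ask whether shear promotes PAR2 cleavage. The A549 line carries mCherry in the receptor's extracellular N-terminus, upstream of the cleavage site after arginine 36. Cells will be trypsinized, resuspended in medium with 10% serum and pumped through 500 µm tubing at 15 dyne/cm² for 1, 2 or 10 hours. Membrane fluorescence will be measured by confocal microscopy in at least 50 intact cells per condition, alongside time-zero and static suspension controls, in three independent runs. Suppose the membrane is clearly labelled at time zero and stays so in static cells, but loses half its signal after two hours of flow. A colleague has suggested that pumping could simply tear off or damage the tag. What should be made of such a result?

Your tag first meets trypsin, which cuts PAR2 at arginine 36. However, clear labelling at time zero shows that enough reporter survives or is replenished, and the stable static signal argues against continuing digestion in serum.

Next comes the pump. A stress of 15 dyne/cm² is 1.5 Pa, which on a protein a few nanometres across gives very roughly 0.0001 pN. Unfolding mCherry takes tens of piconewtons or more, and breaking its backbone takes far more. Even much higher stresses at the rollers would not close that gap, and you are scoring only intact cells.

Finally, the tag could leave the surface still attached to its receptor, through endocytosis or membrane shedding. Endocytosis could be substantial, but mCherry stays fluorescent in endosomes, so moving half the signal inward should produce obvious puncta in your existing images. Shedding would have to remove a large share of the membrane, which is less likely.

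I would therefore read this as flow-dependent loss of the N-terminus, most likely by proteolysis, provided intracellular fluorescence has not risen to match. Mechanical damage to the tag is not a credible explanation. To assign the cut to arginine 36, show that an R36A reporter keeps its signal under flow.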